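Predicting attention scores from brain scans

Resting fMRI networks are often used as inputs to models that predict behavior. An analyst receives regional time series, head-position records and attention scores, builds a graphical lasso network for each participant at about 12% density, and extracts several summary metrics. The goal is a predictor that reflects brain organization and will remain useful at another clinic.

A hastily trained model may partly predict who fidgets. Graphical lasso metrics carry motion effects at roughly 5–25% density, becoming largely insensitive only in denser graphs, and supplying the global signal as an additional variable does not lessen those effects. Instead, regress every regional series on the global mean, including an intercept, and build the features from networks fitted to the residuals. Keep unregressed features for comparison, because removal can distort real differences. As evidence is limited, check both feature sets against mean framewise displacement in the training data before choosing.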